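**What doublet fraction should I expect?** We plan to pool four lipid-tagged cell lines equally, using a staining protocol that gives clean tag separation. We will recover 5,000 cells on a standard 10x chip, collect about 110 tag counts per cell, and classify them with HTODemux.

**Best answer:** People usually ask about crowding the chip, but 5,000 cells is a light load.

Your caller does count every second positive as an event, and such rules can turn routine errors into findings, much as failed gene disruptions in malaria parasites get mistaken for essential genes. That requires an appreciable false-positive rate. With HTODemux, it can arise as depth climbs from hundreds to thousands of counts, probably because contamination starts passing the threshold, and singlets are then discarded as doublets.

You will have clean tags at about 110 counts, where most callers perform well. Run HTODemux as planned. At 0.8% per 1,000 cells, you should have 4% doublets, and three-quarters of those will combine different tags, so expect about 3% called, or 150 droplets.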